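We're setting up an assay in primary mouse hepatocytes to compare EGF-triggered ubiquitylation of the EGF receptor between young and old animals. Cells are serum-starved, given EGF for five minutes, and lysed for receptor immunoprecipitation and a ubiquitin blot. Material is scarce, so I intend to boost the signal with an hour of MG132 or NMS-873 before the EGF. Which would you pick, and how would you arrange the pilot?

I would begin with neither. Both drugs can blunt a rapid, triggered wave of ubiquitylation when given in advance, most likely because the cell's ubiquitin becomes tied up on other proteins. That loss can outweigh whatever you preserve, and an apparent age effect could then reflect different drug sensitivity. The evidence comes from UV responses in human cells and is inconsistent across groups, so test it in one hepatocyte preparation.

First, collect drug-free cells at 0, 2, 5 and 15 minutes after EGF, using denaturing lysis, to locate the peak. At that time point, compare vehicle, an hour's pretreatment, and inhibitor added together with EGF. The last option is logical but unproven. Give each a matching well without EGF.

For every lane, take ubiquitin over recovered receptor and scale it to vehicle without EGF. A stronger receptor band alone does not mean more modification. If material allows, probe free ubiquitin and another EGF-induced substrate, such as Eps15, since losing both would suggest depletion. Run the age comparison without inhibitor unless one clearly beats vehicle.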